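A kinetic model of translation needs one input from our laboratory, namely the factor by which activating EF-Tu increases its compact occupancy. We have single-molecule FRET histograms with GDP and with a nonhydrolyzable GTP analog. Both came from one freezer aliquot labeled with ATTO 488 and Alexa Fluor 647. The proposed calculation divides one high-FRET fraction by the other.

Each burst comes from one molecule, and thawed EF-Tu can unpredictably include an artifactual fraction f at E = 0.9–1. Those count as compact, while the remaining 1 − f are compact with probability p. The measured ratio is therefore [f + (1 − f)p(analog)]/[f + (1 − f)p(GDP)], so sharing an aliquot does not cancel f. Hypothetically, f = 0.2 shrinks 0.6/0.1 from sixfold to about 2.4-fold. Since no typical f is established, remeasure with freshly labeled, never-frozen protein. Accept each frozen backup only if its GDP fraction above 0.9 matches fresh protein within replicate variation.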